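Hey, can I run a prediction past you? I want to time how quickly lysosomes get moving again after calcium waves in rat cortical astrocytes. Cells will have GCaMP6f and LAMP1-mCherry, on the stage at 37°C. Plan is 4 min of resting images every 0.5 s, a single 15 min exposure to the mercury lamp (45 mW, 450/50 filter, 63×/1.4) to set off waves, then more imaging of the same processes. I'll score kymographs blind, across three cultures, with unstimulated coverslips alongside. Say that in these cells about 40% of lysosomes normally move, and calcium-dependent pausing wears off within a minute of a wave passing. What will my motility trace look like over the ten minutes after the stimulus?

If calcium pausing were all that happened, you'd see a dip and a return to about 40% within a minute of the last wave. But 45 mW for 15 minutes is about 40 J of blue light. Through a 63× objective, over a field roughly half a millimetre across, that's on the order of 20 kJ/cm². That is very likely to injure the cells, with oxidative damage, sustained calcium elevation and impaired transport, plus substantial bleaching. Any early waves and their brief pauses would also be over before you resumed imaging. Unstimulated coverslips can't separate that injury from calcium-dependent pausing.

I'd try a flash of a few seconds, find the lowest dose that triggers a wave, and image immediately, checking that calcium returns to baseline.

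As planned, expect motility to start well below 40%, possibly near zero, and stay low with little or no recovery over the ten minutes, while unstimulated cells remain near 40%. That trace would mostly reflect photodamage and wouldn't give you the restart time.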